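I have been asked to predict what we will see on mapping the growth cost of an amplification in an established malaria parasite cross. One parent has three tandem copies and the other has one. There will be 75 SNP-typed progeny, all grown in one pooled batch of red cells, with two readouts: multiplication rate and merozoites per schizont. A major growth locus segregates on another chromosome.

Blood donor variation would be most people's first thought, but a single pooled batch removes it. What gives me pause is that my predictor is parent of origin, whereas any cost would come from the amount of DNA actually carried. Those can part company in a tandem repeat, which may shorten or lengthen with no change to its flanks.

Say the clones with the three-copy parent's SNPs average only one and a half copies, and the others stay at one. I would retain a quarter of the parental difference and, for a linear cost, need about sixteen times as many progeny. I don't know that this array is so unstable, but if it is, I should expect a flat scan there, and we could call a costly amplification free.

So I won't promise a peak. I will take DNA from every assayed culture, measure copy number by quantitative PCR, and plot it by haplotype to see how much contrast survives. Next I will cross-tabulate copies with the major growth allele, noting any combinations too sparse to judge. Finally I will fit copies, that allele and their interaction, giving a slope and interval for each background. Multiplication rate and merozoite number will get separate fits, because the background that responds may differ between them.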